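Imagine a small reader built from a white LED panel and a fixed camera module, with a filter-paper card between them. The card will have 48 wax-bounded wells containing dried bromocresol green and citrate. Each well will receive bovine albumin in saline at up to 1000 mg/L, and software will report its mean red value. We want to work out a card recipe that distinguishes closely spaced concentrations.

Light crosses the paper, and dye bound to albumin removes some of the red. Over the linear range, two wells differing in concentration by Δc therefore differ in reading by mΔc, where m is the size of the calibration slope. If each reading has independent noise σ, their difference has noise √2σ. The smallest resolvable gap is thus proportional to σ/m, and the recipe should make m large.

The main control on m is pH. This reader still photographs backlit filter paper, so pH 5 gives two to three times the slope of the traditional pH 4. At equal noise, the resolvable gap shrinks by the same factor.

Buffer strength comes next. It is tempting to add plenty to hold the pH, but 50 mM citrate sacrifices about a third of the slope available at 10 mM, and 100 mM bends the line. Buffered samples would need their own tuning, but these are in saline.

Dry 2.5 mM bromocresol green in 10 mM citrate at pH 5 into every well, and reserve one row for saline standards to determine m.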